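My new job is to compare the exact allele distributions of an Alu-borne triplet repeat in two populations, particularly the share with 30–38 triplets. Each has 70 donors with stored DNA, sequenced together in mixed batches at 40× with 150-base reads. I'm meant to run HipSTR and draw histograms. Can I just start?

A batch effect would be the usual objection, but the populations shared their batches. Less obviously, the quantity I'm measuring affects its own chance of detection. A survey that needs to catch each item whole undercounts the big ones. My upper alleles fit in a read, yet few reads will cross them with enough placeable flank.

Probably for this reason, short reads and long-read amplicons can give different genotypes in most carriers of such alleles. HipSTR tends to keep only the shorter allele, so I'd lose the very tail I want to compare, and might declare the populations alike.

Since false homozygotes can look convincing, all 140 donors need long-read amplicons, primed in unique sequence outside the Alu. I'll aim for roughly 3,000 nanopore reads through each person's repeat and use the short reads for SNP haplotypes. Basecalling can bias counts however many reads I collect, so both populations get a single model, and a subset goes for independent capillary sizing before I label the bins as exact.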